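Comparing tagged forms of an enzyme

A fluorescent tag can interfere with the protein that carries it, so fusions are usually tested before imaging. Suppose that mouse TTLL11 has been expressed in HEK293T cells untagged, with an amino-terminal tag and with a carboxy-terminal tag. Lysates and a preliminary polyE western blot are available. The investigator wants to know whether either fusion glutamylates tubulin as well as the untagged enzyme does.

The comparison depends chiefly on which band is measured. PolyE detects glutamate chains regardless of the protein bearing them, and TTLL11 in HEK293T can modify an unidentified substrate lying between α- and β-tubulin. This modification persists when microtubule binding is impaired. A tag that obstructs binding could therefore seem harmless if the middle band is included or mistaken for β. Negative controls cannot remove this contribution, because it requires active enzyme.

Prepare empty-vector samples alongside the three constructs, and include human TTLL11 E441G and I594W as catalytically dead and binding-defective references. Use a dilution series of the untagged sample to find a load that gives a linear response.

Cast a 10% gel containing 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% SDS of a tubulin-resolving grade, such as Sigma L5750. Run it in 50 mM Tris, 384 mM glycine and 0.1% SDS, initially at 150 V for 80 minutes.

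Probe with polyE, since GT335 misses TTLL11 activity in these cells. Identify α and β with their own antibodies, ideally in a second channel, and outline each of the three bands separately. Overlapping bands call for a lighter load or a longer run.

Measure β, because α is largely tyrosinated and poorly modified. Coexpressing VASH2/SVBP strengthens the α signal if required. With R defined as β polyE divided by total tubulin, relative activity at comparable expression is (R_fusion − R_empty)/(R_untagged − R_empty). Record the middle band separately.

The I594W lane should retain the middle band and lose tubulin signal. Otherwise, revisit the assignment. A fusion with that pattern may recognise microtubules poorly, whereas loss of all three bands points to catalysis, folding or expression.

Only qualitative overexpression blots support this band pattern, so establish it for the mouse enzyme and confirm important differences with purified enzyme and microtubules.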